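When the control condition uses up an assay's range, a true effect has nowhere to show. I've just read two examples. Added potassium chloride stops amoebae killing cells, but enough sodium chloride, the intended blank, blocks most killing too, perhaps osmotically. At a single high dose, potassium hardly looks special.

And in memory experiments, flashes delivered through a brain implant during the delay and test can leave even control mice exploring a maze at chance, possibly because they're distracted. No further loss of memory can then be detected.

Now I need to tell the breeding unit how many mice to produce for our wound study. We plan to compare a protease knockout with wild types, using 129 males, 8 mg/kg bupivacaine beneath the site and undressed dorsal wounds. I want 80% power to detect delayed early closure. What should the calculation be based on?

I was about to assume that my controls perform at full strength despite their own treatment. If they don't, the gap I'm powering for may not exist. The injection goes to everyone, as the flashes do, and could press both groups to one limit, as concentrated salt does. More mice would just buy a more convincing false negative.

Bupivacaine at the site can slow closure for days and flatten a real genotype difference, while the final day stays the same. Since labs differ on this, I have to check it here.

I'll first pilot both genotypes with bupivacaine or saline, randomised together, all on alternative analgesia agreed with the vet. Each mouse will contribute one area under the curve for days 0–5. That variance will size the study for the interaction: the genotype gap with saline minus the gap with drug.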